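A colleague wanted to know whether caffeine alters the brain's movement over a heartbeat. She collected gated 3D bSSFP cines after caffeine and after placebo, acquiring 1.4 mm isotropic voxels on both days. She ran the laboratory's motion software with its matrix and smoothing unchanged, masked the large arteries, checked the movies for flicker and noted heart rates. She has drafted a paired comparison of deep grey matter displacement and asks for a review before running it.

The paired comparison is appropriate. The software uses phase-based optical flow, which derives movement from changing image intensity, so I first looked at the acquired voxel sizes. Had one session been coarser than around 1.8 mm, it might have shown spuriously large displacement regardless of her fixed matrix and smoothing. Mixing of tissue with cerebrospinal fluid is the suspected reason. Her sessions were both at 1.4 mm, which removes that concern and leaves no reason to add scans at other resolutions.

She should continue as drafted. Multiply displacements in voxels by 1.4 to obtain millimetres, and take the peak over the cycle in the same anatomical region on each day. Subtract each participant's placebo value from the caffeine value. Report the mean difference with its confidence interval, mean ± t·s/√n, where s is the standard deviation of the n differences and t has n − 1 degrees of freedom.

Her existing quality checks are suitable. The write-up should give the heart rates alongside the outcome and describe that outcome as apparent displacement.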